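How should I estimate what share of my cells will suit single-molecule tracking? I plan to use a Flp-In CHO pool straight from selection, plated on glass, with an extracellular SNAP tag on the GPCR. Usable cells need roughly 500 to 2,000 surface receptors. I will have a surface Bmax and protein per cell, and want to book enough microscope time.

You want the fraction of individuals inside a window, but your inputs describe only their average. Populations with identical averages can lie entirely inside that window or mostly on either side of it.

Here, a mean of 1,200 receptors with a tight bell curve would promise that nearly every cell is usable. The same mean could come from blank cells mixed with overcrowded ones, and you would spend your booking searching.

One integration site and antibiotic resistance don't make a pool behave like a clone. Certain receptors give anything from undetectable to very high expression, and neither the reason nor the frequency is known.

Calculate the mean as 0.602 × Bmax (fmol/mg) × protein per cell (pg). Keeping it fixed, try negative fractions of 0, 0.25 and 0.5, with lognormal expressers at CVs from 0.35 to 1.5, and count the cells in your window. These are only stress tests. If they imply different bookings, label chilled live cells with an impermeant SNAP dye and image a sample. Set the threshold on parental cells, count by nuclei so that blanks are included, and book from the measured fraction.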